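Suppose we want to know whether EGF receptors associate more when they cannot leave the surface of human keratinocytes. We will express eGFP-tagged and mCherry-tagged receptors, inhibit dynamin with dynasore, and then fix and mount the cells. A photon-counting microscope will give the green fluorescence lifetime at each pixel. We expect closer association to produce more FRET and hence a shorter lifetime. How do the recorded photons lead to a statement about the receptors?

Begin with a donor that decays at rate 1/τD. A nearby acceptor adds a transfer rate k, so 1/τDA = 1/τD + k. The fraction of excitations transferred is therefore

E = kτDA = 1 − τDA/τD.

Applying this to a pixel requires its photons to come from the donor. Now assume that a treatment leaves the donor unchanged but adds independent light of lifetime τc, supplying a fraction f of the photons. With no transfer at all, the photon-weighted mean lifetime becomes

τobs = (1 − f)τD + fτc.

Substituting τobs for τDA gives

Eapparent = f(1 − τc/τD).

For τc = τD/3 and f = 0.15, we obtain 10% FRET from receptors that never met.

Finally, write f = B/(B + S), where B counts added photons and S counts donor photons. Dim cells have a larger f, so a drug-treated donor-only reference should expose the error but may not cancel it.

Dynasore treatment does add light in fixed, Mowiol-mounted rat MTLn3E cells carrying CXCR4-eGFP and CXCR4-TagRFP, probably because the drug itself fluoresces. Both channels gain a diffuse glow, and the apparent lifetime falls to about a third, which the formula turns into an efficiency near two thirds. For keratinocytes and mCherry, that is a reason to check.

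The algebra tells us how. Cell-free wells and untransfected cells have S = 0 and reveal B, while donor-only cells have k = 0 and reveal shortening without transfer. Take all three through the whole protocol with drug or vehicle. Record lifetime and raw green and red intensity before fixation and after mounting. A drug passes when it adds no light and leaves the donor-only lifetime at its vehicle value.

We will therefore use dynamin knockdown in the keratinocytes, and admit a chemical inhibitor only after it passes these blanks.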